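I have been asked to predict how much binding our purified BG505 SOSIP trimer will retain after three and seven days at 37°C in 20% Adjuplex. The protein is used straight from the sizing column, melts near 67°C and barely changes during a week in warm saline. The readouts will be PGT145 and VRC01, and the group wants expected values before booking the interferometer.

Adjuplex is carbomer-lecithin, and this trimer is unfixed. That pairing can erase detectable binding within three days despite good thermostability, whereas saponin complexes leave about half after a week. I will therefore predict background on both days for both antibodies. VRC01 gets no allowance for recognizing monomers, because CD4-binding-site and apex signals disappear together. The evidence covers few trimers, so I will check ours at 0, 2, 6, 12, 24, 48 and 72 hours, diluting late samples minimally and expressing each response as a percentage of untreated starting protein.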